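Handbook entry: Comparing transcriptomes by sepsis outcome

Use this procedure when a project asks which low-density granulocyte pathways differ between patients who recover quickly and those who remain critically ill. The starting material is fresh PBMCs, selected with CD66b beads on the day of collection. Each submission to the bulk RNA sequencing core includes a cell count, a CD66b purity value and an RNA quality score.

1. Stain each input and product for viability, CD66b, CD14, CD15, CD11b, CD33 and HLA-DR. CD14 is essential because sepsis preparations can include CD66b-low CD14⁺CD15⁻ monocytic cells, which raise CD66b purity just as CD66b-high granulocytes do.
2. Display CD66b against CD14 for live singlets, using fluorescence-minus-one controls. Keep the scatter gate wide, or you will hide monocytes that still enter the lysate.
3. Record both fractions for each patient, because evidence is too sparse to supply a default.
4. Sort CD66b-high CD14⁻ cells before extraction if pathways must be assigned to granulocytes. Otherwise, label the libraries as CD66b⁺ cells enriched from PBMCs and give their composition.
5. For mixtures, estimate the monocytic RNA share as fr/(fr + 1 − f), where f is the monocytic cell fraction and r is their relative RNA yield per cell. Assuming a fivefold yield, a tenth of the cells supplies about a third of the RNA.
6. See whether VCAN and CSF1R follow f, and repeat the outcome comparison with f as a covariate. An apparent pathway change may reflect a change in cell proportions.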